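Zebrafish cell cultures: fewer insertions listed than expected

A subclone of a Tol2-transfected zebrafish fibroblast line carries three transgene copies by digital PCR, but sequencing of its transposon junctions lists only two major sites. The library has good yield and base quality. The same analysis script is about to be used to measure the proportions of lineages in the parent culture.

Check for a 95% BLAT identity filter. An insertion's reads share one flank, so local differences from the reference can eliminate them together. Remap with BWA-MEM, filtering instead on mapping quality and an exact match over the first three genomic bases. Accept settings that recover three sites near one third each, and test other known clones, as this cause is not certain.

In the parent culture, use each site's share of unique molecular identifiers, or check read shares, allowing for PCR bias. Shear-length counts understate dominant lineages even after correction.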